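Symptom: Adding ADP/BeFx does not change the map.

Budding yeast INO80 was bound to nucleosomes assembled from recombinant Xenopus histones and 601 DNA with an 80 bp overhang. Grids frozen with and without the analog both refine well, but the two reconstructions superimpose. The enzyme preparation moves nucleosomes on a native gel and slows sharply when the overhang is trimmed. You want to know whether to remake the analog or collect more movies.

Likely cause: The frog histones probably hold the yeast enzyme in a ground state, which fresh analog or extra movies are unlikely to cure. Expect sliding to be roughly 45 times slower than on yeast histones. Overhang sensing survives the mismatch, so that control cannot clear the substrate.

Fix: Rebuild the octamer with yeast H2A, H2B and H3. Replace all three, since the dimer and H3 are each worth about sevenfold. Xenopus H4 can stay, as it matters twofold at most.

Check: Before freezing again, assay both substrates on identical DNA with 40 nM enzyme and 10 nM nucleosomes. Work at 10°C so that the faster reaction can be sampled. Then image the yeast substrate with and without analog. Look for closed ATPase lobes, further DNA unwrapping and fainter Arp8 module density. Retain good particles lacking that density, because they may be the activated ones, although their link to fast sliding is only correlative.

Until then, report the unchanged map as a result for Xenopus nucleosomes alone.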